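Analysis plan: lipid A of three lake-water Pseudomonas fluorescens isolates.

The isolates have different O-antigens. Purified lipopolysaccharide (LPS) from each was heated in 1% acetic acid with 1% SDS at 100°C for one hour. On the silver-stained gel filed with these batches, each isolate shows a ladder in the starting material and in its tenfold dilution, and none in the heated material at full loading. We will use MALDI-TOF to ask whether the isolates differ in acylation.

The heated lanes have no ladder, although the stain can reveal a tenth of the starting amount. Cleavage is therefore roughly 90% or better in every isolate.

Different O-antigens would otherwise call for caution, because they may accompany core differences that are suspected of slowing lipid A release. A resistant strain keeps its ladder after heating, and its spectrum may represent only the fraction that came free. Such a strain needs a time course in stronger acid and SDS, followed by confirmation with another hydrolysis method. None of these batches behaves that way, so the analysis will proceed as usual.

1. We will recover lipid A from the existing hydrolysates and wash out the SDS. Further heating would only risk damage.
2. We will acquire replicate spectra with the same matrix and instrument settings.
3. We will assign the acyl forms, making the routine inspection for phosphate loss (80 Da) and other breakdown products.
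4. We will compare the profiles directly and report the standard one-hour treatment for all three isolates.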